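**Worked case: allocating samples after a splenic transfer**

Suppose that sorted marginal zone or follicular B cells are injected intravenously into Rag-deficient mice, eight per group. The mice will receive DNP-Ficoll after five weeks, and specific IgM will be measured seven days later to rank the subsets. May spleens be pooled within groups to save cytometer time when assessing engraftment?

The design treats a starting identity as though it lasted for six weeks. Whenever sorted cells live on, phenotypic change or unequal expansion can blur the groups, so that one population is credited with another's work.

Peritoneal transfers give grounds for suspicion. B1a recipients can come to hold B1b cells too, and respond as strongly as B1b recipients, although laboratories differ on this and the cause is uncertain. That cannot tell us whether, or which way, these splenic grafts will shift. If they converge, however, a real difference could vanish, and pooling would destroy the means of investigating it.

Keep the spleens separate. Just as B1a and B1b cells should be counted separately in every recipient, count both splenic subsets in each mouse. Plot that animal's specific IgM against each count, with transfer groups marked, instead of dividing by total B cells.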